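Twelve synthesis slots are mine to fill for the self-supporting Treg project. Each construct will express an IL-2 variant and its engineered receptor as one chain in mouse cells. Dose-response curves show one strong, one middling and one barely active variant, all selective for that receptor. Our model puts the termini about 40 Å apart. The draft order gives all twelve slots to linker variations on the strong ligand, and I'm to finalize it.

A soluble dose-response curve describes ligand arriving at receptors already on the surface, and cannot tell me how long a receptor made with its ligand attached stays usable. The order can flip after fusion. All twelve drafted constructs might therefore sit near the starved baseline.

I'll spend the slots on three ligands by four linkers: glycine-serine and CD25-derived, each at two lengths within 15–26 residues. The barely active variant gets the full set, because it may well lead, but only on a linker that suits it.

My score will be enrichment without cytokine, meaning percent reporter-positive on day five over percent on day one. I want Bcl-2 and dye dilution to agree. Phospho-STAT5, taken about 16 hours after transduction and again on day three against fed and starved cells, is supporting evidence. Untransduced cells sharing the well should stay quiet.

Afterward come native cytokine responsiveness and Treg-restricted expression. The flip has little evidence behind it and no optimal affinity is known, so the middling variant earns its four slots.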